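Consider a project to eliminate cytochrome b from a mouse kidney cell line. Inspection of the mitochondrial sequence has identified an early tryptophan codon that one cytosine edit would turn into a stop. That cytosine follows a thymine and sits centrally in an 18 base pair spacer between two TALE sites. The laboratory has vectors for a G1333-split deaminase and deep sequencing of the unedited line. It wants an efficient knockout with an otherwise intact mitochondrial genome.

Construct design begins with the strand that must be edited. Cytochrome b has its coding sequence on the light strand, and a tryptophan stop is made by editing the noncoding strand. The target is therefore a heavy-strand cytosine.

It seems natural to give the heavy-strand TALE the C-terminal deaminase half, but that arrangement favours the wrong strand and can leave much of the gene intact. Attach G1333-C to the light-strand TALE instead, opposite the target, and attach G1333-N to the heavy-strand TALE. Because this preference is documented in just one mouse line, measure its size by testing both arrangements and sequencing sorted cells a week later.

An efficient editor may still be imprecise. From reads covering the whole mitochondrial genome, calculate the mean non-target cytosine-to-thymine frequency and divide it by the unedited line's value. A high ratio calls for less editor. Either a hammerhead ribozyme between the stop codon and polyadenylation signal or a T2A junction between monomers can bring the ratio close to one, and combining them can reach background. Verify that the stop is still installed efficiently before repeating treatment to approach homoplasmy.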